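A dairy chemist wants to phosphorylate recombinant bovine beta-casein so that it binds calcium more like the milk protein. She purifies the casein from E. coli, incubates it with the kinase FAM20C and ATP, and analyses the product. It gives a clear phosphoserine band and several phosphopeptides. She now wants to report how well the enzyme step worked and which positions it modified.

**Question 1. Do these data show that FAM20C added the phosphate?**

They do not. Although casein has no kinase domain, it could have been phosphorylated on serine, threonine or tyrosine inside E. coli. Blots and spectra register old and new phosphate alike. The prevalence of such background is unknown, so she must examine untreated casein from the same lot by both methods.

**Question 2. Could she skip that check by applying phosphatase beforehand?**

No, because bacterial phosphorylation can withstand the treatment. She would still have to measure the residue of signal, and remove or inhibit the phosphatase before the kinase step.

**Question 3. What should she report?**

For unsaturated blots, she should report phospho-signal per unit casein in the full reaction minus the same ratio without FAM20C. The difference must be reproducible and vanish without ATP or with inactive enzyme. For positions, she should compare starting material and product in one analysis, list those that are new or stronger, and confirm that mutating them lowers incorporation. Any undetected regions should be marked as undetermined.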